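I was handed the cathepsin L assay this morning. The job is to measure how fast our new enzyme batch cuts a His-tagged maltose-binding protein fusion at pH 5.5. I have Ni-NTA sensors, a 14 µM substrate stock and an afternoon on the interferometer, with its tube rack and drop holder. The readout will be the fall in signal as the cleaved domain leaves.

Tubes tempt me, but at this pH intact substrate would leach from the nickel and inflate my rate. In 4 µL, net loss should essentially stop, probably through rebinding. After loading, I will wash for 60 seconds in a 250 µL tube, then for 30 seconds in a fresh 4 µL drop, where I expect a level trace. I will replace that drop with enzyme and take −Δsignal/Δtime over seconds 2 to 10, less a drop blank. Supporting evidence is thin, so I will verify that my blank stays flat.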